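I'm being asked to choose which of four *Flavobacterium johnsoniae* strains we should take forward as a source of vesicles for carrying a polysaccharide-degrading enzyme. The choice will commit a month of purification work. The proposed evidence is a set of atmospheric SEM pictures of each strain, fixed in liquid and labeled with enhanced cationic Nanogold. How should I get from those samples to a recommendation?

A quick ranking could throw away our best producer. Gold shows these cells and their filaments clearly while leaving released vesicles indistinct, so even a prolific strain could look barren in an excellent picture. I need modified NCMIR counterstaining after the gold before I rank anything.

I'll grow each strain overnight in liquid on its window and fix it there for 30 minutes (1% paraformaldehyde, 3.5% glutaraldehyde, 0.1 M phosphate, pH 7.4). Then I'll label for 20 minutes with 6 µM cationic 1.4 nm Nanogold and enhance for 10. This is room-temperature hood work, with double-distilled water rinses between labeling, enhancement and staining treatments.

I won't trim the counterstain. It starts with a wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4, and 20 minutes in that buffer with 2% osmium tetroxide and 1.5% potassium ferricyanide. I then need 20 minutes of filtered 1% thiocarbohydrazide, 30 minutes of 2% aqueous osmium tetroxide, a night at 4 °C in 2% uranyl acetate, and 2 minutes of 0.4% lead citrate. I'll image in glucose solution.

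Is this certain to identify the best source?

No. It makes vesicles countable in this species, but I'll see only those that remain near the window, so I won't be measuring total yield. Extra blebbing of a fragile mutant during processing also hasn't been ruled out. The first purification will have to tell us what we can actually harvest.

Before rejecting anyone's strain for a low count, I'll compare a known vesicle-rich strain with and without counterstain and inspect a stained medium blank. A speckled blank, or no vesicles either way, sends me to negative-stain TEM.

I'll nominate a strain from counterstained counts, per cell and per area, and reject none on gold-only pictures.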